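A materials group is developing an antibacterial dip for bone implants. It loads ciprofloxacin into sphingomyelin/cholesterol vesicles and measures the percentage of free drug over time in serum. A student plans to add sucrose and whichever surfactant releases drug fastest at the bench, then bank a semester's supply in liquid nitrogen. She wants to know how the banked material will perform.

**Does sucrose guarantee that her surfactant will survive storage?**

No. In hydrogenated soy phosphatidylcholine/cholesterol vesicles, polysorbate 80 causes clumping on freezing despite sucrose, whereas polysorbate 20 and Brij 30 do not.

**Will a compatible surfactant preserve fast release?**

It probably will not. Expect mainly a burst, with the crystallized remainder leaving at around half its unfrozen pace.

**How should she check her different lipid?**

She should test-freeze each candidate, discard clumped samples, and compare 100 × (R30 − R0)/(100 − R0) before and after freezing, where R is percent free at zero or thirty minutes.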